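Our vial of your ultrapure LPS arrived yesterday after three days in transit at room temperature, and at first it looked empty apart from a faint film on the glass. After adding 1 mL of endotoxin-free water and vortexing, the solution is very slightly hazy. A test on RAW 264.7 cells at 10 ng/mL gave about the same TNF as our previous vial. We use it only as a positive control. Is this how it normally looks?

Yes, that is normal, and your vial sounds fine to use. A few milligrams or less of lyophilized LPS often dries as a barely visible film, and the dry material tolerates several days at room temperature. The slight haze appears because LPS is amphipathic and forms micelles and larger aggregates in water. Most reassuringly, it gave about the same TNF as your previous vial, which is all you need from a positive control.

To keep it performing consistently, I would handle it as follows.

1. Vortex the stock for a few minutes, making sure the liquid has wetted the whole inner wall, so that you recover all of the film.

2. Divide it into small aliquots in endotoxin-free tubes and store them at minus 20 °C. Keep a working aliquot at 4 °C for up to about a month to avoid repeated freezing and thawing, following the product sheet if it gives a different limit.

3. Store it concentrated, ideally at 1 mg/mL or above if your vial size allows, because dilute LPS is lost by sticking to tube walls.

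4. Bring each aliquot to room temperature and vortex for 30 to 60 seconds before pipetting. Make fresh serial dilutions in complete medium, mixing well at each step.

Your 10 ng/mL dose is a sensible choice for RAW 264.7 cells, with supernatants collected at about 4 to 6 hours or overnight. It can be near the top of the response curve, so if you ever need to compare results quantitatively across vials, run both side by side from 0.1 to 100 ng/mL. For a simple positive control, the test you have done is enough.

If the signal drops later, try a fresh aliquot first and then an earlier passage of cells, since RAW cells drift with prolonged culture. Replace an aliquot if it becomes progressively cloudier in storage, but the faint haze you see now needs no action.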